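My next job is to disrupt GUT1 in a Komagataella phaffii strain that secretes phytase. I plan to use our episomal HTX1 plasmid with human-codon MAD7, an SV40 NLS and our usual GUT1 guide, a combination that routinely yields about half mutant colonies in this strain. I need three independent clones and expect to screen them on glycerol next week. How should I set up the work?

A glycerol-negative colony appears when MAD7 reaches the nucleus, cuts GUT1, and the surviving cell repairs the break in a way that ruins the gene. The mutant fraction therefore tells me how well the whole construct is working.

That fraction is usually very low for human-codon MAD7 with SV40 on this sort of vector. Replacing SV40 with the host's Set7 NLS raises it greatly, and for a new build I would start there, with a validated coding sequence.

But my plasmid already gives about half mutants, with this guide and in this strain. Whatever lies behind Set7's advantage, I have enough editing for three clones. Recloning would cost time and save me a few patches at most.

I'll transform as usual and pick about twenty colonies, expecting around ten mutants. I'll patch them onto 1% glycerol minimal plates and YPD, choose those that grow poorly only on glycerol, and sequence the target to find three distinct edits. The SV40 plasmid stays as it is.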